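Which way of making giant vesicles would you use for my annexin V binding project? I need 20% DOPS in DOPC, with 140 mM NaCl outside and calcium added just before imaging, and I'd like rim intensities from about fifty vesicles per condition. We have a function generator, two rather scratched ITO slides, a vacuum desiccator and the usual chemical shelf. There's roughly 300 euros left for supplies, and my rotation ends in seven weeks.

I'd use PVA-assisted swelling. It handles charged lipids and salt well, and fifty vesicles per condition is realistic. Fully hydrolyzed PVA of about 145,000 MW should fit your budget, whereas optimizing electroformation in saline on scratched ITO could consume your rotation.

Dissolve the PVA at 5% in water at 90°C, spread it thinly on clean coverslips and dry for 30 minutes at 50°C. Spread 5 to 10 µl of 1 mg/ml lipid in chloroform, ideally with 0.1% of a dye spectrally distinct from your annexin, and dry under vacuum for two hours. Swell for an hour in 300 µl of 10 mM HEPES, pH 7.4, 140 mM NaCl and 100 mM sucrose.

Detach by pipetting gently just above the gel, since tapping crowded films in saline can release clusters. DOPS mixtures may behave differently, so compare with a tapped chamber if yield is low. Collect with a cut tip and dilute into osmotically matched buffer with glucose replacing sucrose. Allow 20 minutes to settle in a BSA-coated well. Add annexin and calcium, about 2 mM final, prediluted in that buffer, because concentrated calcium clumps and bursts PS vesicles. Avoid PBS, which precipitates calcium.

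Image isolated vesicles at the equator with fixed settings and incubation time, using the lipid channel to exclude multilamellar ones. Include calcium-free and DOPC-only controls, and spread your fifty across three preparations.

If the PVA is slow to arrive, ultralow-gelling agarose also works, although it leaves more residue in the vesicles.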